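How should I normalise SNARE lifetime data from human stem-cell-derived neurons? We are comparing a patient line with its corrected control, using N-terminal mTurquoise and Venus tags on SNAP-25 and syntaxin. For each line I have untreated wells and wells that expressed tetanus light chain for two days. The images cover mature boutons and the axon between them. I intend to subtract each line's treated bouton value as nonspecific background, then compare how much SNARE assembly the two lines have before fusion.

That subtraction would discard a signal about as large as the one you want and leave mostly post-fusion complexes. You could miss a real assembly defect altogether.

Untreated boutons contain cis complexes left by fusion, which also spread along shafts, and a local pool attributed to trans complexes. Cleaving VAMP2 nearly empties the cis pool, yet SNAP-25 and syntaxin remain associated in boutons, typically at a little over a tenth of the donor. Your treated boutons should still be hotspots.

Do this for each line.

1. Fit two exponentials, near 0.5 and 3.5 ns. Unless incomplete decay is already modelled, multiply each amplitude by 1 − exp(−T/τ), using the pulse interval T and its lifetime τ. The fast amplitude divided by the sum is the bound fraction, A1.
2. Match acceptor expression at near-endogenous levels by calibrated immunostaining, because A1 climbs roughly linearly with it. Take instrumental background from donor-only cells.
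3. In untreated wells, calculate A1(bouton) − A1(adjacent shaft). This is the pre-fusion estimate to compare between lines. It requires equilibrated cis complexes and a shaft region without docked vesicles.
4. Check it with C-terminally tagged syntaxin and VAMP2, which detect cis complexes alone. Boutons and shafts should read alike, and total minus cis should roughly reproduce step 3.
5. Expect treated boutons to lie near the step 3 value, with shafts near background. Do not interpret this remainder as capacity for release.
6. Verify cleavage through loss of VAMP2 staining and shaft signal. Rule out crowding with a syntaxin/syntaxin pair, which should give negligible binding.

The remainder probably reflects binary complexes promoted by the active zone, although that is an inference and tethering may contribute. The expected size comes from cultured cortical neurons, so let steps 3 and 5 establish it in your human cells.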